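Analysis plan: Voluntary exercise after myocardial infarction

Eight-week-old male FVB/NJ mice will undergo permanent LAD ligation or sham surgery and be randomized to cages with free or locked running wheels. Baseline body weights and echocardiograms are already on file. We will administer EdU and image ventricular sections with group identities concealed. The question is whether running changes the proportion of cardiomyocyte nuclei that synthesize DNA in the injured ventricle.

The customary design labels during the first week, when interstitial proliferation is strongest, but this precedes the cardiomyocyte peak around days 12–15. It would recover approximately a tenth of peak labeling or less, and could leave us comparing two groups of near-zero counts.

**Timing.** The reference schedule will be 200 µg intraperitoneal EdU daily on days 12–15, with harvest on day 17. Because that window is not firmly established and exercise could move it, we will first pilot staggered four-day windows over three weeks in both arms. Dose and harvest delay will stay fixed. If the peaks differ, both arms will be labeled at both windows.

**Tissue.** Five sections will be collected at 500 µm spacing from the ligature. A Tnnt2 intronic RNAscope probe with 20 probe pairs will be applied before EdU development. Sarcomeric antibodies will not define cell identity, because adjacent interstitial nuclei can be misassigned.

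**Outcome.** Each zone will be scored as 100 × double-positive nuclei / all probe-positive nuclei, including surviving muscle within the infarct. Planning values for ligated controls at the peak are about 0.5% in the border and 2% in the infarct.

**Precision.** With k positives, relative counting error is approximately 1/√k. We will aim for 5,500 border and 1,300 infarct nuclei per animal, giving about 20%, and report any shortfall. Group differences and confidence intervals will use mice as the replicates.

**Controls.** Sham and remote myocardium should contain almost no labeled cardiomyocytes. Interstitial labeling will verify delivery. If it appears without cardiomyocyte labeling, we will revisit timing before declaring an absent response.

**Interpretation.** A difference confined to one window may represent a shifted peak. Findings will be described as DNA synthesis, since EdU does not show division. Phospho-histone H3 co-staining will count as evidence of mitosis only where chromosomes are condensed.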